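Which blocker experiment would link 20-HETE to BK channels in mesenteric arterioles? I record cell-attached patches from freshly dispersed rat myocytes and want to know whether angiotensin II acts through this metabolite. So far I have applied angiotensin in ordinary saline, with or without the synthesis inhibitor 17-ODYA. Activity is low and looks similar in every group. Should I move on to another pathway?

Most people would try another blocker or more cells, but you first need a visible inhibition to block. Resting BK activity has almost no room to fall, and angiotensin raises calcium, which pushes it upward. Your groups could look alike whether or not 20-HETE is involved.

The decisive change is to raise calcium before angiotensin arrives and keep it there. That gives you openings to lose and takes the hormone's calcium rise out of the comparison. Resist using BAPTA or emptying the stores. Cytosolic phospholipase A2 supplies the precursor of 20-HETE and requires calcium, so you could silence your own pathway, although that risk is inferred rather than demonstrated.

1. Make a bath of (mM) 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose. Use 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES in the pipette, with both at pH 7.4.
2. Seal at room temperature and take a baseline at a pipette potential of 0 mV.
3. Apply 1 µM ionomycin. Try three to five minutes, continuing until consecutive segments agree.
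4. Add 100 nM angiotensin II, still in ionomycin, and record similarly.
5. Compute NPo = Σ(j × t_j)/T, where t_j is time with j channels open and T is total time. Inhibition is 1 − NPo(after angiotensin)/NPo(plateau).
6. In separate cells, give 10 µM 17-ODYA before angiotensin. Use that cell's blocker-plus-ionomycin plateau as its reference, since blockers can shift activity. Likewise, test phospholipase A2 with 20 µM AACOCF3 and the receptor with 1 µM losartan.
7. Measure rundown with ionomycin plus vehicle, check unitary amplitude for voltage changes, and confirm by imaging that angiotensin adds no calcium rise. Keep your angiotensin-only cells for comparison.

If inhibition appears and 17-ODYA largely prevents it, you have support for 20-HETE involvement at high calcium, though not its physiological magnitude. Evidence for this approach is narrow, so establish the unblocked response in your vessels first.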